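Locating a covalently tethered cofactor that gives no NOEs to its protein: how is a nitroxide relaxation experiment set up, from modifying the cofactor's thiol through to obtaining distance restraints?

Attach MTSL to the cofactor's thiol and measure how much it increases amide proton relaxation in the assigned, 15N-labelled protein.

1. Make the cofactor's thiol the only reactive one by replacing exposed cysteines. Reduce with about 5 mM DTT, then desalt into reductant-free buffer near pH 7.
2. Immediately add tenfold excess MTSL and incubate overnight in the dark. Remove free label by gel filtration and confirm complete modification by mass spectrometry (184 Da added).
3. At 100 to 200 µM, compare the HSQC with that of untagged protein to check the fold. Measure amide proton R2, repeating after dilution to check for intermolecular effects.
4. Add about five equivalents of fresh, pH-matched ascorbate to the same sample, wait until peak recovery stops, and repeat identically. Subtract these rates from the paramagnetic ones to obtain the PREs. This is a safer reference than the acetylated analogue ATSL, which may make a flexible arm such as phosphopantetheine stick to the protein and double nearby peaks.
5. Convert PREs to distances with the Solomon-Bloembergen equation, estimating the correlation time from 15N relaxation. Expect useful distances of roughly 13 to 23 Å, with bounds of about ±4 Å. Give vanished peaks only an upper limit, around 15 Å.
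6. Calculate structures with the tagged cofactor modelled explicitly, using several conformers if one cannot satisfy the data.

The restraints locate the nitroxide, which may itself alter where the cofactor sits. Confirm that the reduced sample gives single peaks close to those of untagged holo protein, and check the result against chemical shift differences between the apo and untagged holo proteins.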